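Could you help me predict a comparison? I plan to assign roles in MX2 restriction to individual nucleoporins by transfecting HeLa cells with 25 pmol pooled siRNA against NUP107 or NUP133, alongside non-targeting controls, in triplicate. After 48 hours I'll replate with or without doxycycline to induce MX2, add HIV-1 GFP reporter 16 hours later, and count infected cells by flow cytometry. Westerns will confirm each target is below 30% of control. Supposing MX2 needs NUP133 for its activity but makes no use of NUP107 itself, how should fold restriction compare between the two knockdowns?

Expect fold restriction to fall in both knockdowns, quite possibly to a similar degree, even though MX2 makes no use of NUP107 itself.

The two proteins are direct partners in the Y complex of the pore scaffold, and NUP107 is what attaches NUP133 to the rest of it. Depleting NUP107 therefore displaces NUP133 from pores and tends to lower its abundance too. Your cells will be infected 64 hours after transfection, roughly two or three divisions, which is enough time for that secondary loss to develop. The relative size of the two effects will depend on how much functional NUP133 remains in each case.

A western for each intended target would look successful while missing this, and you could wrongly assign NUP107 its own role. Blot both proteins in both knockdowns, and stain for NUP133 and other nucleoporins at the nuclear rim. These knockdowns can implicate the complex, or pores that depend on it, but separating the subunits would take something like rescue with mutants that preserve assembly.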